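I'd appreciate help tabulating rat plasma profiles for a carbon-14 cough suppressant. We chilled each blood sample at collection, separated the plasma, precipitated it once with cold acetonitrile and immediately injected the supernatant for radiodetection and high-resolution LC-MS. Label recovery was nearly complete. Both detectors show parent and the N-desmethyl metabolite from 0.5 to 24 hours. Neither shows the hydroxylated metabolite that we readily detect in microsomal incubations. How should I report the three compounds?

Radioactivity recovery accounts for the label without showing whether each molecule stayed intact. That matters when plasma is repeatedly extracted, evaporated and redissolved, because a fragile hydroxylated metabolite can turn into the N-desmethyl product unnoticed. The remedy in that case is to examine fresh plasma with minimal handling.

Your profiles already come from fresh plasma, precipitated cold and injected at once. There was no lengthy workup to cause that loss, so go ahead with ordinary reporting.

Integrate the radioactive peaks at each time. Multiply each peak's fraction of the chromatogram's radioactivity by the total plasma radioactivity concentration to get its concentration in drug equivalents. Calculate trapezoidal AUCs for parent and N-desmethyl, and express each as a percentage of total radioactivity AUC over the same interval.

Enter the hydroxylated metabolite as formed in microsomes but below the detection limit in rat plasma at the sampled times. Give that limit and your preparation conditions in a footnote. You need no additional experiment for this table.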